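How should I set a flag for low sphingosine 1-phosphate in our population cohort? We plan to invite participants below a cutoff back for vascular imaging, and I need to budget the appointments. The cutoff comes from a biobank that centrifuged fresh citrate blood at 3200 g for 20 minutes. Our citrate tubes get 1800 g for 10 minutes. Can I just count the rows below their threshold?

A plasma S1P result combines what was circulating with whatever blood cells contribute during preparation. Leftover platelets can add a lot. A 20-minute spin at 2000 g or higher can add a little, possibly from tightly packed erythrocytes. The biobank's threshold could therefore sit too high for your samples, and you would recall too many people.

Start by obtaining platelet counts for both procedures. Yours may remove most platelets, but that varies from lab to lab without a known explanation. Anticipate somewhat lower readings only if counts confirm removal. If your plasma is platelet-rich, you could instead miss people with low S1P.

Next, run fresh blood from the same donors through both procedures, because the hard-spin rise is not a consistent finding across labs. Match the citrate dilution corrections and compute F = exp(mean(ln(cohort protocol/biobank protocol))), with a confidence interval.

If the ratio looks steady across concentrations, multiply the cutoff by F and count again. Repeat at both confidence limits to get a range for your budget.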